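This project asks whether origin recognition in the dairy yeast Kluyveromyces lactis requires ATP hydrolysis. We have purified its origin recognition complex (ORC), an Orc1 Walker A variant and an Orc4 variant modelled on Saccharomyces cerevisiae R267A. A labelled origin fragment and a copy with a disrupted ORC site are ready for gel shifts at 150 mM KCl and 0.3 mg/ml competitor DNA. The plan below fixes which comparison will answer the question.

Primary comparison: We will compare wild-type ORC in ATP with wild-type ORC in ATPγS, verifying that little analogue is hydrolysed during incubation. Similar, nucleotide-stimulated binding will argue against a requirement for hydrolysis.

Rationale: Comparing the Orc4 variant with wild type could exaggerate that requirement. Under our conditions, S. cerevisiae ORC binds roughly seven times better with either nucleotide than with none, whereas R267A gains nothing from ATP. Gentler footprinting conditions do not reveal this defect. We cannot assume that K. lactis behaves identically, so we will test its variant directly.

Measurements: Each protein will receive ATP, ATPγS or apyrase-pretreated buffer without nucleotide, at ORC concentrations below saturation. The Walker A variant will show binding without ATP stimulation, and the disrupted probe will test specificity. We will compute shifted/(shifted + free) for the band containing one ORC, setting wild type with ATP to 1 on every gel.

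Decision rule: A ratio near one between ATP and nucleotide-free lanes will count as absent stimulation. Any variant defect that wild type with ATPγS does not share will not be assigned to hydrolysis.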